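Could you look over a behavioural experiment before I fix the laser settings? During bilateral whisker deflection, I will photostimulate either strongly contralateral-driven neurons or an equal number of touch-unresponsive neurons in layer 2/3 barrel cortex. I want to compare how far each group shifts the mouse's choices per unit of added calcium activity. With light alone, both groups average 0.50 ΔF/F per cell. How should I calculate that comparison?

Most people would divide both choice shifts by the light-only response, perhaps reduced by a common allowance for inhibition. That assumes that the light adds equal activity to both groups during touch. However, well-driven cells keep roughly their whole light response on top of their sensory response, whereas untuned or ipsilateral-preferring cells lose about 0.1 ΔF/F.

Expect to add about 0.50 per driven cell and 0.40 per unresponsive cell. A common denominator would make the driven group seem 25% more effective even if each unit of activity had equal influence.

Confirm every target's class on separate trials, since supposedly tuned ensembles often contain many untuned cells. Then interleave light, whisker, combined and blank trials. For each target, subtract the whisker-only response S from the combined response C. Sum C − S over the group, and divide its choice shift by that total.

Use those measured totals to adjust laser power if you want matched groups. The 0.1 estimate is tentative and may change with stimulation strength, so measure again after any adjustment.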